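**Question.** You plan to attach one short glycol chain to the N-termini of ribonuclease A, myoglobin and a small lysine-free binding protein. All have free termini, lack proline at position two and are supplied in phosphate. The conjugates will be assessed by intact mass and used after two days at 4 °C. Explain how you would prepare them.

**Model answer.** The plan expects one transformation from molecules offering many targets. Treatments can act on other susceptible groups, making unplanned forms. Digesting transfer RNA, for example, turns some modified uridines partly into an unidentified heavier product, probably during cleavage. Here the unplanned form could be protein labeled once in the wrong place, which would exaggerate the yield.

Even 2-pyridinecarboxaldehydes can form persistent non-terminal adducts without lysine, although how often is unknown. One label therefore proves no site, and both selectivity and stability need testing for each pair. I would screen two of these reagents and a triazolecarbaldehyde on each protein (50 µM protein, 100 equivalents, pH 7.5, 37 °C, 23 hours). After dialysis, I would map sites wherever multiple labels remained, then choose by the correctly placed single label left at two days.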